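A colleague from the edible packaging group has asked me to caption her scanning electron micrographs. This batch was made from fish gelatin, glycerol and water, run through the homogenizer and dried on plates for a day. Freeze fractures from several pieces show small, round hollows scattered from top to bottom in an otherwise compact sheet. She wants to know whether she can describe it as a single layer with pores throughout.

A quick "single layer" caption could miss wax-rich faces if this were a slowly dried wax emulsion. In those films, some lipid can move to the top and underside, and the fracture relief may show no boundary. I would then want lipid-stained sections under the light microscope and a look at both surfaces before agreeing.

Her recipe, though, is gelatin, glycerol and water. There is no lipid phase to segregate, and the glycerol mixes with the gelatin. The hollows cannot be sockets left by wax globules. They are most likely air bubbles from the homogenizer. A fat-soluble dye would have nothing to locate, and holes are just the sort of feature that an image of relief shows well.

So I'll read the micrographs in the ordinary way. I'll confirm that the fields cover the full thickness, check the scale bars, and note the apparent pore sizes near the top, middle and bottom. She doesn't need another casting. My caption will read: "Freeze-fractured cross-sections show a single compact layer with rounded pores throughout its thickness."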